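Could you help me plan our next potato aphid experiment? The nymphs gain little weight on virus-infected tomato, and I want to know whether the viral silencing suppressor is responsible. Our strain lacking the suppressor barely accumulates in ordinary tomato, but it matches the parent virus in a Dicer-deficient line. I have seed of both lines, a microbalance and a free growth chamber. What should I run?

The usual plan is to weigh aphids under both viruses in the Dicer-deficient line, but that mutation can change why they grow poorly. Aphids that eat little and aphids harmed by their food can weigh the same.

Instead, run mock, parent and deletion treatments in both lines, and confirm titers. Weigh at least 24 day-old nymphs per treatment before and after five days, calculating (ln final weight − ln initial weight)/days. Move them all to healthy ordinary tomato and measure that rate again. They have recovered if they match transferred mock aphids from the same line. Separately, record 12-hour electrical penetration graphs from about 15 adults per treatment, comparing phloem ingestion with matching mocks overall and in each half.

Less ingestion with recovery indicates deterrence. Undiminished ingestion without recovery indicates toxicity. Leave other patterns unclassified.

Your reference is the parent virus in ordinary tomato. If the deletion strain reproduces that mechanism at restored titer, the suppressor is unnecessary as its trigger, though it may still help the virus accumulate.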